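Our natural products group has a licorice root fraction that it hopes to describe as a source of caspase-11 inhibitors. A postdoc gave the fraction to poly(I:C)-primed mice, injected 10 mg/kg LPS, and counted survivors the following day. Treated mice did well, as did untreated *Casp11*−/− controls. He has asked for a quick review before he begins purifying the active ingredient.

He could end up purifying a TLR4 antagonist. Even after poly(I:C), death from this much LPS can require TLR4 as well as caspase-11, so blocking either would save the mice.

He should first find a challenge that overcomes TLR4 deficiency. That means priming wild-type, *Tlr4*−/− and *Casp11*−/− mice with 10 mg/kg poly(I:C) and, seven hours on, trying ultrapure O111:B4 LPS near 25 mg/kg in PBS, both intraperitoneally. That figure is weakly established and needs checking with his animals and lot. The right dose is the lowest that dependably takes *Tlr4*−/− mice to humane endpoints while leaving *Casp11*−/− mice an edge. He should keep it even if three quarters of the latter are lost. Without such a dose, survival cannot answer his question.

Next he should test fraction against vehicle in wild types and TLR4 knockouts, sizing groups for partial rescue. Monitoring must extend beyond 48 hours, since a next-day count scores delayed deaths as successes. Protection without TLR4, backed by inhibition of the purified enzyme, would justify the purification.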